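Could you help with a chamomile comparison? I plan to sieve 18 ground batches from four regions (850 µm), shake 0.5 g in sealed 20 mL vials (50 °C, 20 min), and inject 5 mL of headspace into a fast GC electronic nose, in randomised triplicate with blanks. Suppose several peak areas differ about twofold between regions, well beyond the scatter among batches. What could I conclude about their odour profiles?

In a sealed, warmed vial, volatiles move from the powder into the air above it, and the fast GC separates a sample of that air. Each peak area therefore reflects how much of a compound is present and how readily the material releases it.

Twenty minutes may not bring the heavier volatiles fully to equilibrium, but for that to create a false regional pattern, the regions would need systematically different incubation or very different release rates. Here, every sample has the same mass, sieve, temperature and time, and shaking a thin layer of warm powder encourages rapid release. Any shortfall should be largely shared, making it an unlikely source of twofold differences. Timing variation would show up in your replicate scatter, while randomisation and blanks cover drift and carryover.

You could conclude that the chamomile from these regions has distinct odour profiles, as measured by its headspace volatiles at 50 °C. Report which peaks differ and by how much, averaging the triplicates and treating the 18 batches as your independent samples.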